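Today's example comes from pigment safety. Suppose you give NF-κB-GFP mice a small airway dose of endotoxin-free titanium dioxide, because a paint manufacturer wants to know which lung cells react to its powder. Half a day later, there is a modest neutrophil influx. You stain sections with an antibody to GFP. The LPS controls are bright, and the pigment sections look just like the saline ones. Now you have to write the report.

Before you write that the resident cells ignored the powder, ask who called the neutrophils. A gentle sterile stimulus can inflame a lung while leaving every cell unstained. The likely reason is that too little GFP accumulates. And those bright controls? They tell you that you can hear a shout, which says little about a whisper.

The evidence for this failure is narrow and comes from carbon, so check it for your pigment. Purify the cells and let qPCR decide. Ordinary mice will do.

First, locate the peak using whole-lung transcripts, lavage chemokines and neutrophil numbers. Take macrophages at three and six hours too, in case they act early. You want pigment, matched vehicle and LPS, with four or more independent preparations apiece.

Next, wash out the airways, perfuse, and digest with dispase. Pull out the CD45-positive leukocytes, remove fibroblasts, and check the remainder for pro-surfactant protein C. Let the lavage macrophages adhere for two hours and rinse away the neutrophils, whose RNA would fool you.

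Now measure Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz. Your ΔCt is the target Ct minus the average for Actb and Hprt, and 2^(−ΔCt) gives abundance. Take away the vehicle ΔCt for those same cells, and 2^(−ΔΔCt) gives induction. Report both.

Here is the rule to write down. When several targets rise reproducibly, that population responded, even with no GFP at all. When they stay flat throughout but rise with LPS, report no detectable response.

Finally, see whether your fractions explain the lavage chemokines and the whole-lung signal. If they don't, you may have lost the responders, and type I cells go untested anyway. Naming NF-κB as the pathway takes direct evidence such as DNA binding, and naming the initiating cell takes depletion or a specific knockout.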